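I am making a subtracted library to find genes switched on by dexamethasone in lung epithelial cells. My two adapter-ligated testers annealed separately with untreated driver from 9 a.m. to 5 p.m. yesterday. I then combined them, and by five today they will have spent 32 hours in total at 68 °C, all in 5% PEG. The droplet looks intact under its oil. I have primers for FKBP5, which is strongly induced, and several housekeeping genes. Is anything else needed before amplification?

You can proceed with the ordinary workup. The schedule that causes trouble is one in which the testers spend a long time apart, upwards of about 18 hours, although the exact point varies with the sample. Their single strands are then largely used up before they meet. Unless the second hybridization is accelerated, typically by increasing PEG to 15%, too few molecules may acquire both adapters to give any library.

Your testers were apart for just 8 hours. The other 24 came after mixing, when additional time helps the desired hybrids accumulate. The total of 32 hours therefore gives you no reason to add PEG or start again.

At five, dilute the reaction, fill in the ends before any denaturation, and perform the primary and nested PCRs at your usual cycle numbers. Run the unsubtracted control alongside and look for product on a gel. Then use qPCR to compare the library with the starting cDNA. If FKBP5 has risen and the abundant housekeeping transcripts have dropped, move on to cloning and screening.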